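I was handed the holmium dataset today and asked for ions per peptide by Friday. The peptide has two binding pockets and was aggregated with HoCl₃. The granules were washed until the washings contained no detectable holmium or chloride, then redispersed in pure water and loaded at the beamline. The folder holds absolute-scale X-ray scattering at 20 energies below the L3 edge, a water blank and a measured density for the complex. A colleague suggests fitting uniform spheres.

These granules were washed free of salt before they reached the beam, which settles my choice of model. Had they been measured in excess HoCl₃, they could have held accumulated salt that survives blank subtraction. A uniform sphere would then credit it to the peptide, perhaps inflating binding tenfold, and I would need a separate salt phase. Here that reservoir is gone, and an extra phase would only add poorly determined parameters. My colleague's suggestion is right.

I will solve I = I_S + 2f′I_C + (f′² + f″²)I_R at each q and check that I_R ≥ I_C²/I_S. My spheres will contain only peptide·Hoₓ and water. For a complex with volume fraction φ, density d, formula mass M and Z electrons, I have n = φdN_A/M, Δρ = nZ − φ(0.334 e/Å³) and n_Ho = xn.

Then I will fit the three terms together as Δρ²P, Δρ·n_Ho·P and n_Ho²P, with P describing lognormal spheres at unit contrast. I will report x and its uncertainty as the holmium bound per peptide in the washed granules.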